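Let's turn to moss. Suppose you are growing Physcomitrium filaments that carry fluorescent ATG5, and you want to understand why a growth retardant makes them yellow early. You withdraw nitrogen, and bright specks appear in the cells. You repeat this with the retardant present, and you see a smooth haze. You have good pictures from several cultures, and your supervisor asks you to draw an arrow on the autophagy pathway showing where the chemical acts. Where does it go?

You can't draw it yet. You see a speck only when enough molecules gather to outshine their surroundings. Spread those molecules over many tiny, stalled membranes and you get a haze, even with more ATG5 bound than before. Point at recruitment and you may be pointing too early.

So you measure binding directly. Prepare fed moss, starved moss with solvent, and starved moss with retardant. Above all, keep the line, tissue, dose and timing you used at the microscope.

Grind each in cold sucrose buffer, leaving out detergent so the membranes survive. Clear twice at 1,600 × g for 15 minutes, keep some lysate, and spin the rest at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for several early proteins, including ATG12–ATG5 and ATG18. The lysate tells you whether abundance or conjugation changed. Check the separation with membrane and soluble markers that work in moss.

Now divide each protein's pellet signal by the membrane marker's. Divide the treated ratio by the solvent ratio from the same experiment. One means no change.

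Your second measurement is lipidation. Run a 13% gel with 6 M urea and find ATG8–PE, the band an atg5 null lacks. Sample early, before turnover lowers it. Try 30 minutes, and run a time course with and without concanamycin A to separate production from degradation.

Did the early proteins leave the pellet while totals held? That supports failed recruitment or retention. Did they stay or rise while ATG8–PE fell? Your arrow probably belongs after binding, at or before lipidation. Did both persist? Suspect an assembly defect that spares lipidation.

Remember that a pellet holds many membranes, and sometimes aggregates. Use flotation to test for aggregation and immunoelectron microscopy to test location, since those tiny structures are still an inference. Finally, check that the moss is alive, and seek a mutant that confirms the chemical's effect.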